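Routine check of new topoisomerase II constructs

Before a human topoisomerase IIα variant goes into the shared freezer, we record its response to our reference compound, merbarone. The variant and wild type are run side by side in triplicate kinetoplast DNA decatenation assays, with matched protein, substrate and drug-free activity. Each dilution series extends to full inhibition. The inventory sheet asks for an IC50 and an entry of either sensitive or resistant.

1. **Use the ordinary IC50 comparison.** Midpoints can conceal resistance to poisons, because drug-induced cleavage can collapse while potency looks normal. Merbarone acts as a catalytic inhibitor, so cleavage plateaus are not the criterion here.
2. **Fit decatenation against concentration for each enzyme.** This directly measures the activity that the compound blocks.
3. **Calculate IC50(variant)/IC50(wild type) with replicate uncertainty.** Enter sensitive for a ratio near one and resistant for a marked, reproducible increase. Name merbarone in the entry, because the result applies only to the compound tested.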